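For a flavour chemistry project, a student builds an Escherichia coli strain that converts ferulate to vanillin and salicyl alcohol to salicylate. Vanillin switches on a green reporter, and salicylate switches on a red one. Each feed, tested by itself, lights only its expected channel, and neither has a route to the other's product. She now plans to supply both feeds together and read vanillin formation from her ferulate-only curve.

**Question 1. Do her controls justify using that curve?**

They do not. They show that salicyl alcohol cannot generate green signal alone, but it could still amplify the response to ferulate. Brightness depends on uptake, enzyme regulation and the condition of the cell, and a second substrate can change these without ever becoming vanillin. Only a culture given both feeds can reveal this. The evidence for such amplification comes from one precursor pair in Corynebacterium glutamicum in rich medium, so her strain might show an increase, a decrease or nothing.

**Question 2. Which experiment settles the matter?**

She should titrate each feed in the finished strain, since carrying two sensors can narrow both ranges, and choose doses that neither saturate the signal nor impair growth. She then reads both colours in biological replicates given nothing, ferulate (A), salicyl alcohol (B), or both. Flow cytometry helps distinguish brighter cells from denser cultures. From the mean green values, she calculates

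E = (F_AB − F_B)/(F_A − F_none).

This is the response to ferulate with the second feed divided by the response without it. Independence predicts 1, and an excess beyond replicate scatter indicates enhancement. For red, she swaps A and B.

**Question 3. What should follow if E exceeds 1?**

She should test progressively lower doses of salicyl alcohol, because even a little may be enough. Repeating the experiment with only the vanillin sensor shows whether the red reporter is required. Next she should delete the enzyme most likely to link the pathways, even though its product cannot become vanillin, and rerun all four conditions. A return to 1 implicates that enzyme. Both sensors then need new curves, because a deletion can redirect carbon. Finally, she must measure vanillin by HPLC or LC-MS before claiming that greener cells make more.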